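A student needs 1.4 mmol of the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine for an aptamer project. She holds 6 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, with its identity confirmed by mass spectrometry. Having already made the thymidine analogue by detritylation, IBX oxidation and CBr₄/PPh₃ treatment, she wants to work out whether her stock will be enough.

Any yield estimate assumes that the aldehyde remains available for olefination. Thymidine's does, but this fluorouridine can end up mostly as unreactive polar material, perhaps because uracil attacks the aldehyde. The base therefore needs blocking first, while the trityl still shields the alcohol.

She should benzoylate N3 with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine for 3–4 hours at room temperature, detritylate, and confirm NH loss before oxidizing. Roughly two-thirds survives those steps, and just over half of that becomes olefin. She thus needs 1.4/0.35 = 4 mmol, leaving enough for a pilot.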